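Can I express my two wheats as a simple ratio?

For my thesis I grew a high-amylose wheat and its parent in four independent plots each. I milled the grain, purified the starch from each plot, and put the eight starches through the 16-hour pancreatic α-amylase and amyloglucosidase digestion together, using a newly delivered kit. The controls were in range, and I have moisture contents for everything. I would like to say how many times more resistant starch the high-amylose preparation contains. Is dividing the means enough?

Yes, provided you add a confidence interval.

The time to worry about such a ratio is when the tubes contain wheat wholemeal. There, a different lot of pancreatic α-amylase can double the result while kit controls hardly change. Some flours move more than others, so even samples digested together can give a ratio that needs confirming with another lot.

You purified the starch before digesting it. The sensitivity appears to involve the rest of the flour, which you removed, and purified starch seems to read essentially the same across lots, although the evidence for that is limited. Your new kit gives you no particular reason to repeat the work.

Convert each result to a dry-weight basis and average any technical replicates, leaving four values per wheat. Divide the high-amylose mean by the parent mean, and obtain an interval with Fieller's method, treating plots as the replicates. Show both means too, since a small denominator makes a ratio imprecise. Note the enzyme lot in your methods as usual, and describe the result as applying to the isolated starches.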